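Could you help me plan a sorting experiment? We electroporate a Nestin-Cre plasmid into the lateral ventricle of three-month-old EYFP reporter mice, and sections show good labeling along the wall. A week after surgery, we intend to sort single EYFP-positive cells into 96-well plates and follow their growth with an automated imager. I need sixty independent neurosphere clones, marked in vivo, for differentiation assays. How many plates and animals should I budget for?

Most people would divide sixty by a typical cloning efficiency and sort that many fluorescent cells. That assumes your labeled cells include sphere founders. In adults, this delivery route mainly reaches the ependymal layer and essentially misses those founders. Sorting cannot enrich for cells that were never marked, and neither a GFAP promoter nor an eight-week wait solves the problem.

1. Switch to GFAP-CreERT2 reporter mice induced with tamoxifen, bearing in mind that deeper astrocytes will also be labeled.
2. Pilot about three mice per method, keeping unsorted cultures and checking plasmid delivery in sections from parallel animals. The evidence rests on small groups and one electroporation protocol, so your own check is worthwhile.
3. Set the imager's size threshold beforehand. Electroporated cells can form clusters of 5-10 cells that look promising at two weeks but mostly vanish by four. Passage every apparent clone.
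4. Divide sixty by the pilot's renewable labeled clones per plate, and separately by those per mouse, to get your budget.

If none of N unsorted spheres is labeled, the approximate 95% upper bound on the labeled fraction is 3/N, ignoring variation between animals. Drop that method instead of adding plates.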